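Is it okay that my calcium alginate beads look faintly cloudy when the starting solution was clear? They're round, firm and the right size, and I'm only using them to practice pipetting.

Yes, that's normal. Calcium pulls the alginate chains together into bundles that scatter a little light, so a clear solution often gives faintly cloudy beads. If they're round, firm and the right size, they're fine for pipetting practice.

Use wide-bore tips, or trim ordinary ones so the opening is comfortably larger than a bead. Swirl just before each draw because the beads settle quickly, and pipette slowly. A dark background makes them easier to see.

To reuse them, keep them in the fridge in water with about 10 mM calcium chloride. Avoid PBS, citrate and EDTA, which remove calcium and will soften or dissolve them.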